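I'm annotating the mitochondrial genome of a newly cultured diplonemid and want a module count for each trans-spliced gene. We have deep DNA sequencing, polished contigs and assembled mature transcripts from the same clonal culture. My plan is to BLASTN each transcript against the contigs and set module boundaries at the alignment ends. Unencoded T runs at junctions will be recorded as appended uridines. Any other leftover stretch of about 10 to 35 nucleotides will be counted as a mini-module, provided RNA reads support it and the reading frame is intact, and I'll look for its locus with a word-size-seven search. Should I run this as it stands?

With a clonal culture and deep, polished DNA sequence, strain differences and assembly errors should explain few leftovers. Recording T runs as appended uridines is right for diplonemids, and very short modules do occur in the group, so looking for them is reasonable.

But the plan assumes that a transcript otherwise matches its DNA, and diplonemid mitochondria also carry out substitution editing, with dense clusters of C-to-U and A-to-I changes, notably in nad4 and the small subunit rRNA. These appear as C-to-T and A-to-G differences. If a cluster lies near a module's end, BLASTN will probably stop short, leaving the edited portion as an apparently separate stretch of just the size you would count. An internal cluster could even make one module look like three.

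Would your filters catch that? The edited sequence is real mature RNA, so reads will support it and its reading frame will be intact, exactly as for a true mini-module. A word-size-seven search could then miss the real source, where editing has destroyed the seeds, while finding chance matches elsewhere. A given ten-base sequence turns up about once per million random positions, so a short hit is weak evidence. I think overcounting is a substantial risk, though I can't tell how heavily your species edits.

I wouldn't run it unchanged. First, extend each neighboring alignment into its genomic flank, allowing genomic C to match transcript T and genomic A to match transcript G. If the leftover fits there contiguously, merge it into that module as an edited region. Second, count a remaining stretch as a mini-module only when it has a convincing locus of its own, ideally backed by precursor reads carrying its flanks, and report the others as unresolved.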